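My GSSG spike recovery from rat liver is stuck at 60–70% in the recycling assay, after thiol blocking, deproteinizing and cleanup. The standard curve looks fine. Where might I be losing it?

My best bet is that the GSSG is still there, but something in the extract is slowing the reductase. Leftover NEM is the usual culprit, although 2-vinylpyridine, acid carryover and extraction solvent can do it too. Standards made in clean buffer won't reveal this.

You can locate the problem in one run. Split a homogenate and add the same spike before deproteinizing, before cleanup or to the finished extract, keeping an unspiked portion. Use one to two times the endogenous amount, and read each neat and diluted fourfold.

If even the last spike reads low and dilution helps, it is inhibition. Check that the final reaction is at pH 7 to 7.5. Liver often has enough GSSG that dilution alone solves it. For NEM, extract at least three times with five volumes of solvent, adding rounds for concentrated NEM. If extract must make up much of the reaction, use 1-octanol and keep the lower layer. It barely dissolves in water, whereas dichloromethane, chloroform and ethyl acetate can carry over enough to slow the enzyme. To check your solvent, compare extracted and unextracted standards without NEM.

If the last spike recovers but the one before cleanup doesn't, you are losing material or miscounting volume there. Collect an extra aqueous wash if you use a C18 cartridge, or measure the aqueous volume after solvent extraction. If only the earliest spike is low, suspect liquid trapped in the pellet, and wash it once with acid and pool the supernatants.

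If all three recover, look at your original spiking step. Liver reductase can convert GSSG to GSH, which the blocker then hides, and protein thiols can consume it by exchange. Homogenize frozen powder directly in about ten volumes of cold buffer containing 30 to 50 mM NEM, spike after blocking, and acidify within a few minutes.

Check the unspiked value too, because GSH oxidation in that tube inflates what you subtract and makes recovery look poor. Should a consistent shortfall remain, take standards through the whole procedure and quantify by standard addition in liver extract. I wouldn't apply a flat correction factor, since inhibition can vary between samples.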